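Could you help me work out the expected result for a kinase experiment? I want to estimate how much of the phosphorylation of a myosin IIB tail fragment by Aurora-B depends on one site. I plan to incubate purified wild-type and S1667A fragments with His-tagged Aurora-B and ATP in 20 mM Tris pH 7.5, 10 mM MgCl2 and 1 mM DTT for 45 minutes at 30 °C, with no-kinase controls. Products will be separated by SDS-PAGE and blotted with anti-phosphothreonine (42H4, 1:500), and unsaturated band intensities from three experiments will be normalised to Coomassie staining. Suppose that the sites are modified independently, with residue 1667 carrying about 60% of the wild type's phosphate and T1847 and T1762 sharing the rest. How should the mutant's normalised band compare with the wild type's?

The expected band depends on which phosphates the antibody can see. Residue 1667 is a serine, as the name S1667A indicates, whereas T1847 and T1762 are threonines. The blot uses an anti-phosphothreonine antibody, so it reports the two threonine sites and should be essentially blind to phosphoserine 1667.

Take the wild type's total phosphate as 100 units, with 60 on the serine and 40 on the threonines. The mutant loses the 60 serine units and, because the sites are modified independently, keeps all 40 threonine units. Its total phosphate falls to 40% of the wild type's, but the antibody sees the same 40 units in each lane. Any preference for one threonine's surrounding sequence applies equally to both proteins, and Coomassie normalisation corrects only for loading.

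Cross-reaction with phosphoserine could introduce some difference. However, the band would fall to 40% only if the antibody detected this phosphoserine as well as it detects phosphothreonine. Even cross-reaction at a tenth of that efficiency would give 40 units against 46, leaving the mutant at about 87%.

The mutant's normalised band should therefore be about equal to the wild type's, with a ratio near 1.0 instead of 0.4. Reading that as evidence that S1667 is unimportant would miss the major site. To measure its share, the reactions should be run with [γ-32P]ATP and the incorporated label normalised to Coomassie staining, which should put the mutant at about 40% of the wild type. Phos-tag gels or mass spectrometry could independently confirm modification of the serine.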